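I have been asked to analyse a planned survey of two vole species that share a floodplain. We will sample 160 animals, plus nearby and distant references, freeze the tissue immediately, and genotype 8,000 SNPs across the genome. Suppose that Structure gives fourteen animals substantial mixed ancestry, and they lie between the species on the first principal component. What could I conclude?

Degraded DNA is the usual worry with field samples, but immediate freezing takes care of that.

What catches my attention is that I would be believing a few exceptions among many classifications, where occasional errors can add up to a convincing minority. Fourteen is close to the tenth of pure animals that NewHybrids can mislabel from about ten microsatellites, creating a hybrid zone between isolated species.

But that depends on having so few loci that several coincidentally shared alleles can sway an animal's assignment. I will have 8,000 spread across the genome. Chance resemblances will average out, and cannot carry a pure vole far towards the other species. These are the very data I would use to settle a doubtful microsatellite call.

I would therefore accept the result, conclude that the species have recently interbred, and report the fourteen animals with their ancestry estimates.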